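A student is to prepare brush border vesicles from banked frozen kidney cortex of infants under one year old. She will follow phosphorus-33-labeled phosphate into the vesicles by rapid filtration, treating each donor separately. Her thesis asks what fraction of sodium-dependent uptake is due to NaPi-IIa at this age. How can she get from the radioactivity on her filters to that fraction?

Begin with uptake over 10 seconds at 25°C and pH 7.4. The value in 125 mM NaCl minus that in 125 mM KCl is a sum:

T = A + C + R.

Here A is NaPi-IIa, C is NaPi-IIb/c, and R is any remaining sodium-dependent uptake.

Despite its reputation as a NaPi-IIa inhibitor, LC-1 acts on both A and C. The drop it causes, ΔL, therefore approximates A + C and likely overestimates A. The drop with BAY-767, ΔB, cannot exceed A as long as that compound acts selectively at the dose used. Hence:

ΔL/T ≈ total SLC34 fraction, and ΔB/T ≤ NaPi-IIa fraction.

In infant kidney vesicles, LC-1 blocks around 20–40 percentage points more. NaPi-IIb/c is the probable source, but NaPi-IIa escaping BAY-767 is an untested alternative. Neither fraction has been checked against an independent reading of human NaPi-IIa activity.

She should divide each donor's vesicles among vehicle, 100 µM LC-1 and 100 µM BAY-767, holding DMSO at 1%. Her thesis should give both fractions and name their difference "additional LC-1-sensitive uptake".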